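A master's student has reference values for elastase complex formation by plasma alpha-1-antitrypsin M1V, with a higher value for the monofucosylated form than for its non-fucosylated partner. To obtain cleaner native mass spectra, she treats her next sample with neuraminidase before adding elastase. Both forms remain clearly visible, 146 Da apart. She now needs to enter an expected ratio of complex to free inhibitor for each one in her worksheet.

**1. Can she reuse her two reference values, given that the fucose is still there?**

No. They would overpredict the fucosylated form's relative binding. Desialylation abolishes its advantage in M1V, so she should expect one ratio for both forms. Core fucose probably acts by positioning the glycan's sialylated tips near the reactive center loop, although that mechanism is inferred.

**2. How should she establish the new value?**

She should assay untreated and fully desialylated aliquots at the same substoichiometric elastase dose, in at least three independent experiments. For each form she calculates R = complex intensity/free inhibitor intensity, followed by F = R(monofucosylated)/R(non-fucosylated). The digested pair shares a reference if F and its uncertainty fall within assay tolerance around one. If F stays high, she should look for leftover sialic acid and overlapping adducts.

**3. Would equal ratios show that fucose never matters?**

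They would describe only the digested protein. Untreated M1V still needs separate references. Digestion can alter function, so she must repeat the check for every new protein or variant.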